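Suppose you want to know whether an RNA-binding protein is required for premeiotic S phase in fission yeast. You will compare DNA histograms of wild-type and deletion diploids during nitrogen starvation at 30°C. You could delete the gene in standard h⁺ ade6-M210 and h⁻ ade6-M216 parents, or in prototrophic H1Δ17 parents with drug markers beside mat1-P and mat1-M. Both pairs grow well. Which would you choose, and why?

Model answer: The routes differ in whether they hold fixed the property on which the response depends. Where that property is free to vary, a culture of one nominal genotype becomes a mixture, and its average can be mistaken for the behaviour of every cell.

Here the property is expression of both mating types. Complementing ade6 alleles maintain diploidy, but the culture still contains cells that express one type and cells that mate, probably owing to mat1 switching. The first should remain at 2C, and the second raise the higher peaks. A dispensable protein could thus appear necessary, or a real block could appear leaky. The affected fraction is too poorly known to subtract.

I would choose the second pair. H1Δ17 prevents switching in both parents, and a different resistance marker linked to each mat1 allele lets me demand both. I would delete the gene in each parent with a third marker, mate on malt extract agar, and select on both antibiotics the following day. I would then starve cultures grown from fresh colonies, including mei3Δ as a reference for 2C arrest.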